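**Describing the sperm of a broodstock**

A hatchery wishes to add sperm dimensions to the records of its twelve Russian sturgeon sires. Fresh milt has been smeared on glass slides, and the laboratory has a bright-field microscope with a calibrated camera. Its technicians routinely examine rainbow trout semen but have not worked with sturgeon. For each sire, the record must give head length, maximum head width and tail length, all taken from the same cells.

Most workers would begin with Diff-Quik and lengthen the dips until the tail appeared. In Russian sturgeon, however, the ordinary schedule already swells the head, even after fixation. Longer dips worsen the swelling and give only faint tails, while very short dips leave tails barely visible. Plain eosin presents the same difficulty. Treating all slides alike still leaves the recorded heads too large.

Spermac shows both structures at close to their electron microscopy dimensions. Give the smear 5 minutes in the kit's fixative, followed by 15 minutes of air-drying at 37 °C. Pass it through solutions A, B and C, allowing 1 minute in each and washing in tap water after every bath. Once it is dry, photograph at 1000× and measure about 30 cells per sire, including the acrosome in the head and the midpiece in the tail.

The supporting evidence is limited, so examine a few slides first. Expect slender heads about 8 µm long and tails a little over 50 µm. Rounded heads suggest swelling, and much shorter tails suggest unstained tips.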